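A few foreign amino acids on a protein's end can let it rescue a yeast defect that extra normal protein cannot. The tail may come from a cloning vector or a detection tag, and how it acts is unknown. A result obtained with an extended molecule may therefore belong to the extension.

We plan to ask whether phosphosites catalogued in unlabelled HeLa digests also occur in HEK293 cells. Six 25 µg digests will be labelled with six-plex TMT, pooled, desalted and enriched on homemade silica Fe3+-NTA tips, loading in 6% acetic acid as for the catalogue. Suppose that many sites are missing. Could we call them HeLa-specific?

Only one side of this comparison carries an attachment, and attachments can change what a molecule binds. TMT corresponds to the tail, and capture on the tip to rescue. Here, however, the known effect is a loss, so peptides that went to waste could be mistaken for a difference between cell lines.

We could not draw that conclusion. TMT-labelled phosphopeptides tend to pass through Fe3+-NTA under conditions that retain unlabelled ones, including 6% acetic acid. Equilibrate and load in 0.5% acetic acid, near pH 3, without acetonitrile. Measure recovery with labelled standards added before and after enrichment, and include labelled HeLa digest in the pool before calling any site specific.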